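Dear student,

An optical trap can be used to find out which motors a bead carries, by holding it against a microtubule and watching it pull. It may pull one way every time while carrying opposing motors, probably because it cannot turn freely. Letting it tumble and setting it down again can reveal the others.

Comparing protein simulation models has a similar catch. Many runs on one protein give small error bars, but differences between proteins can outweigh those between models, and a gain on one measure often accompanies a loss on another. In both cases, repetition leaves something influential untouched. That brings me to your plan.

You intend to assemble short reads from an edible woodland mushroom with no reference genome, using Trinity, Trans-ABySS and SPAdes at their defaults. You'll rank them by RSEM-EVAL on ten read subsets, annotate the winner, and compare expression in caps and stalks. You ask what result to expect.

Your ten trials share one standard of merit, so they will probably agree more than independent assessments would. They are the repeated pulls or runs, and the score is the single placement or protein. I suspect that Trinity or Trans-ABySS will win consistently, and that you could mistake surplus contigs for distinct transcripts.

That guess comes from RSEM-EVAL's record: it prizes completeness and, even with its size penalty, tolerates much duplication and misassembly. TransRate prizes lean, correct output, tolerates fragments, and can turn the ranking nearly upside down. The record is mixed across labs and mostly concerns model animals and plants, so check it in your fungus.

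These are fixed preferences, which random retesting won't remove. Run both scores with the same reads and a 200-base minimum. If they conflict, eliminate candidates with few complete BUSCO genes or few proteins spanned by one contig. From those left with similar completeness, take the one with the fewest duplicated BUSCOs and uncovered bases.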